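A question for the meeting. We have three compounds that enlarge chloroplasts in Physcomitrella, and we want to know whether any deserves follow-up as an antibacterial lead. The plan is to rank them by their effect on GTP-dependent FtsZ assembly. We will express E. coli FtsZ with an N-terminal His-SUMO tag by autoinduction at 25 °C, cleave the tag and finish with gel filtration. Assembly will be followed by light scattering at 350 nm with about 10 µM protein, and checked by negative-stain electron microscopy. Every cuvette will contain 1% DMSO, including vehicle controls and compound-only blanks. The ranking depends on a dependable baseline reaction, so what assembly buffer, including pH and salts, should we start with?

Consider first the protein that will reach the cuvette. SUMO cleavage should leave a native N terminus, and gel filtration should remove the tag, imidazole and large aggregates. Nothing about autoinduction at 25 °C calls for an unusual buffer. At 10 µM, E. coli FtsZ is comfortably above its assembly threshold of roughly 1 to 2 µM.

The salts do more than set ionic strength. Potassium supports assembly and GTP turnover, so the buffer should be adjusted with KOH, and the protein should not bring in much sodium. Magnesium supports hydrolysis but also encourages filaments to associate sideways. A little association helps the signal, whereas the heavy bundling promoted by calcium could dominate it.

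The pH has a similar side effect. At 6.5, FtsZ generally scatters more strongly than at cytoplasmic pH. Compound ionization could differ too, but we have no structures suggesting that problem, and your immediate need is a dependable baseline. MES buffers well there and binds little magnesium.

GTP starts assembly, but its hydrolysis produces GDP, which eventually favours disassembly. One millimolar should provide several minutes of useful plateau, and a neutralized stock will not shift the pH. The matched 1% DMSO is unlikely to matter much.

The compounds themselves might absorb at 350 nm, precipitate or bundle the filaments. Your blanks should expose precipitation, while microscopy should distinguish lost filaments from a dimmed signal or altered bundling. None of these possibilities argues for changing the conventional conditions, although the ranking will describe effects on FtsZ and cannot establish antibacterial activity.

Start with 50 mM MES-KOH at pH 6.5, 50 mM KCl and 10 mM MgCl2, at 30 °C, and add 1 mM GTP after recording a steady baseline. Run the gel filtration in a buffer containing about 50 mM KCl in place of NaCl, so that the protein addition preserves those conditions. Before ranking anything, confirm in 1% DMSO that GTP produces a reproducible rise and eventual fall, while GDP does not. I am confident this is a sound starting buffer for your preparation.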